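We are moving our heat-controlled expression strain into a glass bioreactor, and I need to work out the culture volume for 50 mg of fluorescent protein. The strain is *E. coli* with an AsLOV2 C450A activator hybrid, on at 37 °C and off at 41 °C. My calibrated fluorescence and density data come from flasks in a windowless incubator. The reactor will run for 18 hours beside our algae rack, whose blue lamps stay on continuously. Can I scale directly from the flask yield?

Cover the reactor with an opaque jacket for the entire run. Your flask yield describes a dark culture, and C450A does not ensure the same activity through 18 hours of illumination. Around 6 W/m² of blue light overnight can put these hybrids in their off state despite aeration. Scaling directly to an exposed vessel could leave you with a tenth of the protein you planned, or less.

The actual loss is uncertain, because dense cultures shade themselves and the minimum switching dose is unknown. Shielding is easier than correcting for either. Once the jacket is fitted, verify that the broth holds at 37 °C, since slight warming also lowers output.

Then calculate liters required as 50 mg divided by the dark yield in mg per liter, divided again by your fractional purification recovery. Confirm that yield in a covered pilot run.

To learn whether the rack matters, grow covered and exposed cultures beside it for 18 hours at matched temperatures and compare fluorescence per unit density. Brief room light at harvest should be harmless.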